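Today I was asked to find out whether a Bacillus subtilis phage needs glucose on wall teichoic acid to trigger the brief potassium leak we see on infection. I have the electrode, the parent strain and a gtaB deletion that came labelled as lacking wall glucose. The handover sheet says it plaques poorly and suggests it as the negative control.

GtaB supplies UDP-glucose, while TagE attaches the glucose. A supply block might leave enough receptor for nearly normal efflux, and poor plaquing cannot exclude that. I do not know whether this mutant leaks, so I will run it beside ΔtagE and the parent at my intended dose and duration, three times independently. I will subtract untreated drift and compare initial slopes, accepting as a negative control only a strain that matches its untreated trace. If ΔgtaB responds, I will check ΔtagE and measure wall glucose before calling the sugar dispensable.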